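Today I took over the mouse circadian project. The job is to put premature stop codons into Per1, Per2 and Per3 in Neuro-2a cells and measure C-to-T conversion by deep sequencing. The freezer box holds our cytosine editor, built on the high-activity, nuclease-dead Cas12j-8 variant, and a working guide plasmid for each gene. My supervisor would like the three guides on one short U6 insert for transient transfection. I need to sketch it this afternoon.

My instinct is to insert tRNAs, because Cas12j with disabled RuvC can't trim arrays in a tube. But that predicts cellular editing poorly: in HEK293T, this kind of editor handles unadorned three-spacer arrays about as well as lone guides, and still edits without an end ribozyme. So I'll simply alternate repeat and spacer three times, then terminate. I can't assume that mouse cells behave alike, so I'll run replicates beside each existing plasmid and their mixture, with identical editor and total guide DNA. Only a consistent deficit against the mixture would justify tRNAs or ribozymes.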